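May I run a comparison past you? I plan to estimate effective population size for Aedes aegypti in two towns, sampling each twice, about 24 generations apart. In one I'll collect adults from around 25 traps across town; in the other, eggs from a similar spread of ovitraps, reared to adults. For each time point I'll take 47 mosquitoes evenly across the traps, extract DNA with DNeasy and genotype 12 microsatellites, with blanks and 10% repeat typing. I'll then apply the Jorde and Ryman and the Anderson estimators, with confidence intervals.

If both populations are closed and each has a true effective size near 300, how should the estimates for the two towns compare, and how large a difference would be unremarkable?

Let's start with the signal. Drift over 24 generations gives a standardised variance of about 24/600, or 0.040. Sampling 47 mosquitoes twice adds about 0.021, which both estimators account for.

Now we ask whether siblings among the eggs could masquerade as extra drift. We are taking only about two mosquitoes per trap. Even if every pair were full siblings, sampling variance would rise by about half, adding 0.010 and lowering the estimate to roughly 240. Since females scatter their eggs and share containers, a smaller fraction is likelier. With a third of pairs being siblings, we get about 280, a minor shift.

Then we size up the ordinary noise. If 12 microsatellites supply roughly 50 independent alleles, the total of 0.061 has a standard error near 20%, or 0.012. That is 30% of the drift signal, so either town could plausibly return about 190 to 750.

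We should therefore expect both estimates to be around 300, with broadly overlapping intervals and no important difference due to collection method. A 1.5-fold gap would be entirely ordinary, and even twofold, such as 220 against 440, would be unremarkable. Only beyond roughly 2.5-fold would we start looking for an explanation.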